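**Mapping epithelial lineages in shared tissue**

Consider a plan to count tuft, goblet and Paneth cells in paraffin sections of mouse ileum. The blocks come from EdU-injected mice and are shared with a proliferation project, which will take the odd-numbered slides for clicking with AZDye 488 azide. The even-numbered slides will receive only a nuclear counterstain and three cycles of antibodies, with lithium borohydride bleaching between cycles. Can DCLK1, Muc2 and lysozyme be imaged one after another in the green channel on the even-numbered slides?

They can, with the ordinary checks of cyclic staining. EdU restricts a panel once a persistent dye has been attached to it. In paraffin sections of mouse intestine, EdU clicked with AZDye 488 remains bright after two borohydride treatments, and labeled nuclei can then appear positive for a later green marker.

The even-numbered slides never meet the azide. Their DNA contains EdU, but EdU alone gives no green signal, so there is no reason to set a channel aside for it. The standard procedure applies.

1. Dewax and rehydrate the sections, retrieve the antigens, block, and apply the nuclear counterstain. Record the green background at the settings you intend to use.
2. Stain for DCLK1 and image it, saving the field positions and acquisition settings.
3. Treat the sections with freshly prepared lithium borohydride at 1 mg/mL for 15 minutes, and wash them.
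4. Return to the same fields before adding another antibody. Image them at both the DCLK1 settings and the planned Muc2 settings, since any bright green antibody stain should be confirmed gone. If tuft cells still stand out, repeat the treatment with fresh solution and look again.
5. Once the channel is at background, stain and image Muc2. Bleach and inspect as before, this time including the lysozyme settings.
6. Stain and image lysozyme, align the three cycles by their nuclei, and count each cell type per crypt or villus.

Giving up green on these slides would cost a marker in every cycle and prevent no error from EdU. The clicking done on the odd-numbered slides has no bearing on them. Run all three antibody cycles in green as planned.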